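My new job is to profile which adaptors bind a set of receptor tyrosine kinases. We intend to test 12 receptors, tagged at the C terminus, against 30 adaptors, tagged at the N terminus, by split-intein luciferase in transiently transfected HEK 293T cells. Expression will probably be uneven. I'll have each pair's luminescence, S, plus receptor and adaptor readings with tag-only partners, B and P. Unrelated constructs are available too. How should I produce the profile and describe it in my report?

I should calibrate background on unlikely pairings and score everything against that. About 80, run in triplicate beside the candidates and spanning their B × P values, would do. I'll regress log S on log(B × P) for these negatives only, obtaining intercept α and slope β, then rank by log S − α − β·log(B × P). Withheld negatives should score evenly across the range, and candidates outside it get flagged.

Plain division would shortchange receptors and adaptors with strong controls, since background gains only about fivefold when B × P gains tenfold.

In the report, I can safely say that division overcorrects in this system and that the fitted score distinguishes binders better than raw or divided signal. I can call leftover attraction between the intein halves the likely source of background. Presenting that as established would go too far, as would blaming the shallow slope specifically on splicing kinetics or on the reader.

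A threshold above every negative also loses roughly half of real interactions. I'll report the ranked scores and label low-scoring pairs "not detected".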